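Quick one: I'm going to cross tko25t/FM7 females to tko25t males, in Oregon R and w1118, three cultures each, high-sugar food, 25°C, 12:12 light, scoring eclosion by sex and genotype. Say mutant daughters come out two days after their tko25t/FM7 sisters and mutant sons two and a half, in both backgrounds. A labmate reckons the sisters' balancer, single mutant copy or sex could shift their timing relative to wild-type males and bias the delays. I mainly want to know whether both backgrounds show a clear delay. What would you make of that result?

Let's write out the cross: we get mutant daughters, tko25t/FM7 daughters, mutant sons and FM7 sons. There are no wild-type males, so the heterozygous sisters are our reference.

Could their genotype create the gap? They would need to develop about two days faster than normal flies. But tko25t is recessive, and any burden from one copy or from FM7 would probably slow them, shrinking our measured delay. Sex drops out when we compare daughters with sisters. Males usually emerge roughly several hours later, which could explain much of the sons' extra half day, but hardly all two and a half.

What else do the conditions do? High sugar can aggravate this mitochondrial defect, so the delay's size belongs to this diet. The light cycle gates emergence towards morning and, with our collection schedule, can round differences up or down, but is very unlikely to manufacture two days. Siblings share the vial, temperature, crowding and laying window.

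We can read this as a clear developmental delay in both backgrounds, about two days on this food, with the daughters giving the cleanest comparison. We just shouldn't take the extra half day as evidence that males are more severely affected.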